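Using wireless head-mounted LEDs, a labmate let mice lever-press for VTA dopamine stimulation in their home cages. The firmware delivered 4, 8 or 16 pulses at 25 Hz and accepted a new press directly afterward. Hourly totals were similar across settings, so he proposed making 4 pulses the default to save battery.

Calling these settings equivalent could commit him to a much weaker reward, since instant retriggering lets even modest trains saturate pressing. He should program a 1 s dead time after the last pulse and see which settings still sustain responding.

That value needs checking on his device, as findings are mixed: some mice barely work at 3 s, while rats can manage 20 s. He should also try requiring 5–10 presses on average. This risks collapse but can separate stimulation frequencies in rats, with its usefulness for train lengths still uncertain.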